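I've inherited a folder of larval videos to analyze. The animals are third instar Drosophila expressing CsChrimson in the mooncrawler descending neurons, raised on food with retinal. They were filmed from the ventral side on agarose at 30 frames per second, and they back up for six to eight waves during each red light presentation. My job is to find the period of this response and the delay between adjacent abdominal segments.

These larvae already make six to eight backward waves in a row under the light, which is enough for phase analysis. Getting consecutive cycles is a problem in wild-type animals, which rarely reverse for more than two waves and respond only briefly to a poke. For those, I would tie a filament of dental floss around the thorax and leave it there. Here the light provides the sustained drive, and a tie would add a second stimulus to the response I'm supposed to describe. I'll proceed with the ordinary analysis.

1. I'll mark the light periods and select straight bouts of at least three backward waves within them. I'll exclude bouts with bending or obvious left-right asymmetry, which would distort the lengths.
2. In every frame, I'll measure A1–A7 as the distances between adjacent denticle bands, checking the tracked points against the video.
3. For each bout, I'll subtract the mean from each length trace and find the dominant frequency f in A7. The period is 1/f, which I can check by counting frames between contractions and dividing by 30.
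4. I'll calculate the multitaper coherence of each segment with A7 at f. I'll use a phase only where coherence is significant.
5. I'll unwrap the phases along the abdomen and divide each, in degrees, by 360f to obtain a delay in seconds.
6. I'll regress delay on segment number and inspect the plot for linearity. The magnitude of the slope is the intersegmental delay, and multiplying it by f expresses it as a fraction of a cycle. Anterior segments should lead.
7. I'll average the bouts within each larva, then summarize across larvae so that each animal counts once.

I'll report these values as optogenetically evoked backward crawling and include the light settings. They won't establish how fast larvae reverse spontaneously.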